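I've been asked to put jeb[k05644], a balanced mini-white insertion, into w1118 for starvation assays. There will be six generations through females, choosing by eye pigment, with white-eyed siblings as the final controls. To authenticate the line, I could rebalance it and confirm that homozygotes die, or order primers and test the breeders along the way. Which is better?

Leftover background differences would worry most people, but sibling controls largely take care of those. My difficulty is with authenticating something by a very common defect. A test can only distinguish candidates that give different answers, and damage at many loci kills.

This stock can carry two insertions that part company in females. The jeb one gives orange eyes, the other gives red, and each is homozygous lethal. I could favour red, lose jeb, pass the lethality test and attribute the starvation result to the wrong gene.

I'll order primers, one in the transposon and one in flanking jeb sequence. In each generation I'll sort flies of matching age and sex, breed every shade separately, and then genotype the founders, with the original stock and w1118 as controls. I expect orange to be right, but the junction band decides. Because a positive fly may hold both insertions, I'll carry on until only one pigmented shade appears, and test the finished line again.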